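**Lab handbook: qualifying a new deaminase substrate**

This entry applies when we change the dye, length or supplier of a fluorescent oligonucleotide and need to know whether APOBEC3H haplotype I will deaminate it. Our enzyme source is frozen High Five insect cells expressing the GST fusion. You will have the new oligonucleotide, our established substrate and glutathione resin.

1. **Capture the enzyme just before use, and keep it on the resin.** Elution can erase this fusion's detectable activity, so a negative eluate condemns neither enzyme nor substrate. Refrigerated beads also weaken.
2. **Wash in cold PBS with 250 mM NaCl, with and then without 1% Triton X-100.** This clears lysate and then detergent.
3. **Prepare a 50% slurry.** Use 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT, which doubles as reaction buffer.
4. **Immediately combine 18 µL with 2 µL of either 1 µM substrate.** Remixing and wide-bore tips keep doses even.
5. **Mix for two hours at 37°C.** Settled beads contact DNA poorly.
6. **Spin, then treat the supernatant with uracil DNA glycosylase followed by alkali.** This breaks deaminated strands. From a denaturing gel, calculate background-subtracted product/(product + remaining substrate).
7. **Check the controls.** E56A beads and glycosylase-free tubes expose unrelated cutting. Uracil-containing DNA incubated with beads verifies recovery and cleavage.
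8. **Before ever switching to eluate, compare it with same-batch beads at equal protein.** The loss remains unexplained and unquantified.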